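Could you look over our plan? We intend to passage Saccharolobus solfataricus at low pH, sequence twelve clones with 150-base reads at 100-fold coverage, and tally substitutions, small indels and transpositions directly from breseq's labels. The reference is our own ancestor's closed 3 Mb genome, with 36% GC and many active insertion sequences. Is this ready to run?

The usual concern would be differences between your stock and the reference, but using your own ancestor removes it. Mine is that you are classifying changes that can be much longer than your reads. When a long piece of DNA already exists elsewhere, reads from a new copy can be assigned to the old ones, which is probably why software sometimes reports only the change at its edges.

Many insertion sequences duplicate a few bases where they land, so your tally could credit transpositions to small indels. In Halobacterium, breseq can report an entire insertion as "(8 bp)1→2", naming no element. In your organism, that is a suspicion to check.

Before tallying, flag every short sequence going from one copy to two. Treat those matching your elements' target lengths, or recurring in size at unrelated loci, as probable kilobase-scale insertions. Then inspect the clipped reads and mates. An insertion should lead from each flank into opposite ends of an element, whereas a tandem duplication gives both copies in one read, with unique sequence on either side.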